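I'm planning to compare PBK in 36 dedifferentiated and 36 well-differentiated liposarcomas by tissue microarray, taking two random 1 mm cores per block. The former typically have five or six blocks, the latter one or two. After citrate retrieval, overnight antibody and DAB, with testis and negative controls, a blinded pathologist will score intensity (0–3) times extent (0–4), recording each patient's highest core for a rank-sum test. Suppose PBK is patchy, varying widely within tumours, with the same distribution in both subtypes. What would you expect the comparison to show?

Tissue microarray scoring works best on cellular, fairly uniform tumours, such as many carcinomas, where any core represents the whole. Taking the highest core further assumes that patients are sampled equally. Here PBK is patchy, and dedifferentiated tumours contribute 10–12 cores against 2–4 for well-differentiated tumours, giving them many more chances to hit a hot spot.

The effect is large. If a fifth of cores score high, then, assuming independence, eleven cores will include at least one about 91% of the time, against 49% for three. Ignoring ties, the highest of eleven exceeds the highest of three with probability 11/14, or 79%. With 36 patients per group, that corresponds roughly to a rank-sum z of 4. Tied scores and correlation within tumours will weaken this, but wide variation within tumours should preserve much of it. Blinding and staining controls cannot remove it.

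The method also relies on cores containing enough cells and staying on the slide. Fatty, well-differentiated tissue has few nuclei and detaches more readily during retrieval. This is probably a smaller effect, but lost cores would widen the imbalance.

The comparison will therefore probably show higher PBK in dedifferentiated tumours, quite likely significantly, despite identical underlying distributions. The remedy is to use each patient's mean core score, or preferably the same number of randomly chosen evaluable cores per patient, with extent scored as a fraction of tumour cells. With equal sampling, no systematic difference is expected.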